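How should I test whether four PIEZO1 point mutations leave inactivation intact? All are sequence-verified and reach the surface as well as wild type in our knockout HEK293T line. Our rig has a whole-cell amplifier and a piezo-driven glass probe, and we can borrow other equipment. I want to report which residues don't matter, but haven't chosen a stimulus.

Best answer. Poor trafficking would be most people's worry, but your surface expression settles that. Ask instead whether your stimulus lasts as long as your command. Anything that flows under load eases a fixed push, and an input that dies away can imitate a detector switching itself off.

With your probe, cell relaxation probably deactivates PIEZO1, supplying a brisk decay even where inactivation is defective. You could clear an important residue. Not every lab finds this, so treat it as a possibility to check.

An unchanged poke time constant cannot establish intact inactivation, so borrow a pressure clamp and use it on all four. Record cell-attached at −60 mV in high-potassium bath. Compare peak-to-end current ratios with wild type during near-saturating 500 ms steps, usually −50 to −60 mmHg. Also test at −60 mmHg, both after full recovery and straight after 500 ms at −20 mmHg. Report normal stretch-evoked inactivation only where the decay and the conditioned-to-rested peak ratio both match wild type.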